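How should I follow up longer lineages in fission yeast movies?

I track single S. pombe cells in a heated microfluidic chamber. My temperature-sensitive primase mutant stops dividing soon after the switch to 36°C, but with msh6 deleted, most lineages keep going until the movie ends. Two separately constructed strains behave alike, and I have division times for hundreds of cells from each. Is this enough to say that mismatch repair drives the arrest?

Not yet. You first need to know how much primase those cells contain at 36°C.

Conditional alleles often make an unstable protein, and anything that restores it will keep lineages going. Replication mutants can also be mutators, so suppressors may arise and take over before you load the chip, even in cool cultures. Hundreds of tracked cells can share one suppressed ancestor, and your second strain went through the same selection as your first.

Take the exact stocks you filmed, plus the wild type and the primase single mutant. Grow them at 25°C, hold them at 36°C long enough for the single mutant to lose the affected subunit, and run a western with a loading control. If the doubles have regained it, your movies say nothing about surviving with too little primase. Describe continued division accompanied by restored protein, and hold off on mismatch repair.

Then work through the genetics:

1. Remove another dedicated mismatch repair gene, such as pms1. Skip exo1, which also resects DNA breaks. If the new double arrests as usual, the pathway probably isn't responsible.

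2. Cross again and dissect tetrads, for this combination and any others that matter, including those you expected to be sick but that looked fine. The error favors healthy growth, so regard occasional survivors as suspect and blot them. You can also retest with a primase degron.

3. Backcross the filmed strains to see whether division at 36°C segregates with the deletion, reintroduce msh6, and sequence the primase allele. Extra protein alone doesn't prove a suppressor, as the deletion might cause it.

I would believe your model if primase remained scarce, a second deletion agreed, rescue tracked with msh6Δ, and adding msh6 brought the arrest back. An unchanged band leaves activity and bypass suppressors possible. If heat merely inactivates your protein without depleting it, rely on the genetics.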